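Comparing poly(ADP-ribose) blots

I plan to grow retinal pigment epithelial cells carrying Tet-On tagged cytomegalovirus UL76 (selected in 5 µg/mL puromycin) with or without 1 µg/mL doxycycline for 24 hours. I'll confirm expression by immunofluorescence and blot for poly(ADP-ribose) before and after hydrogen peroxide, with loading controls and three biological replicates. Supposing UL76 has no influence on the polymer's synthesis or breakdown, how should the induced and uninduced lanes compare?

Peroxide breaks DNA and activates PARP-1, producing a burst of polymer that PARG then removes. With UL76 inactive in this process, the remaining difference between cultures is doxycycline. Could that alter the signal? Tetracyclines can inhibit purified PARP-1 and disturb mitochondria, but 1 µg/mL is only about 2 µM, a routine induction dose. In intact cells, with competing NAD+ at roughly hundreds of micromolar, one day's exposure is unlikely to noticeably blunt such a strong response.

Induced and uninduced lanes should therefore match within replicate variation, with faint signal before peroxide and a similarly strong, high-molecular-weight smear after it.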